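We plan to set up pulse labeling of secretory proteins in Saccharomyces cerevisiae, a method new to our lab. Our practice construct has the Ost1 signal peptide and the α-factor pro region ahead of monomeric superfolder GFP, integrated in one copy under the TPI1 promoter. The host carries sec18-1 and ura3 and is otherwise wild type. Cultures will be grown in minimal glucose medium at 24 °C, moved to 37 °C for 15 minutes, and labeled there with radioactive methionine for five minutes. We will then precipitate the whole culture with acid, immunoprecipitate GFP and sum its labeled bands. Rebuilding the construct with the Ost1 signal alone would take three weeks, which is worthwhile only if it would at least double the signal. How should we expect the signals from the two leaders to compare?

Why might I expect the Ost1 signal alone to win? Leaders can greatly change how much GFP is secreted, through their effects on translocation, ER export and sorting, though labs report mixed results on which leader does best. But this experiment counts label incorporated over five minutes and recovered from the whole culture, so a leader matters only if it changes synthesis, methionine content, survival or recovery.

Would synthesis differ? Both constructs would have the same promoter, copy number and start of the coding sequence, so initiation should be similar. The pro region takes a little longer to translate, but steady output is set mainly by initiation. Transcript stability could differ, though I see no reason for a twofold effect.

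Would each molecule carry different amounts of label? The usual α-factor pro region contains no methionine, so removing it leaves the labeling sites unchanged. The host also makes its own methionine and grows in minimal medium, so label dilution would be the same for both.

Could trafficking separate them? After 15 minutes at 37 °C, sec18-1 should hold newly made protein before the Golgi, preventing both secretion and delivery to the vacuole. Even if the block leaked, precipitating the whole culture would recover secreted GFP. Both versions also use the same signal peptide for cotranslational entry into the ER.

What about degradation in the ER? The pro region might make the retained protein a better substrate, but the average labeled molecule is only about 5 ÷ 2 = 2.5 minutes old when acid is added. To double the signal, rebuilding would have to prevent the loss of half the label in that time, which would require unusually fast degradation of a robustly folding protein.

Could glycosylation hide signal? The pro region's glycans will shift the product and may divide it among several bands, but you are summing them. Antibody recognition of GFP after denaturation should depend little on the leader.

What do I expect, then? The two leaders should give about the same summed signal, and I am quite confident that removing the pro region would not double it. Keep the present construct and save the three weeks.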